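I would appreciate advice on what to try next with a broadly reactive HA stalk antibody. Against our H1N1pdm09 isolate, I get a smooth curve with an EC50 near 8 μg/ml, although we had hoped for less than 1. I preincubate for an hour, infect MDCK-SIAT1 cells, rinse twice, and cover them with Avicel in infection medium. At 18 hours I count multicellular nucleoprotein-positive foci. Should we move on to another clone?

Your antibody leaves with the two rinses, so the foci grow for 18 hours without it. A stalk antibody can suppress that growth, possibly by binding newly made HA on infected cells, and removing it can cost about a factor of ten in apparent potency. Keep the clone until you have tested this.

Set up three arms on the same day, each in triplicate. In A, include antibody during preincubation, adsorption and overlay. In B, adsorb untreated virus and supply the full antibody concentration in the overlay. In C, repeat your present procedure. Use eight threefold dilutions around 1 μg/ml, extending C to about 100 μg/ml. Decide now that a focus means five or more infected cells.

Convert counts to percent inhibition with 100 × (1 − foci with antibody / foci without), and fit EC50s on a log concentration axis. A large C/A ratio means the rinsing explains the weak result. If B/A is close to one, you can also abandon preincubation. Let those ratios decide, since few data exist on how widely this behavior holds.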